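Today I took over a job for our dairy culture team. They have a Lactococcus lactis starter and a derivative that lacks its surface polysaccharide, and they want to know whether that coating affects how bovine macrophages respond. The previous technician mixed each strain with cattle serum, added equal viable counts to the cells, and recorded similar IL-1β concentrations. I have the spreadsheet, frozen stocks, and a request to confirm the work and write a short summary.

What did those macrophages actually receive? Removing a polysaccharide changes the surface that serum proteins bind, so the bare strain might be eaten more readily. A larger meal of less stimulating bacteria could give the same IL-1β. Simply repeating the assay would reproduce that bias, so I need the intracellular dose.

My layout will have both strains, with and without serum treatment, on the same day. I'll plate what I add and see whether they grow equally in the culture medium. A short centrifugation will start contact together. After half an hour, I'll add antibiotics for about an hour, checking that free bacteria of each strain die. Then I'll wash, lyse the cells gently, and count colony-forming units (CFU). Uptake, as a percentage, is 100 × intracellular CFU / inoculum CFU.

Lactococci may die quickly once eaten, which would make those counts too low. I'll therefore label bacteria before and after permeabilizing the macrophages, using two colors and a label that recognizes both strains. Only internal bacteria will lack the first color.

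Further wells will remain in antibiotics until I harvest their supernatants and plate their lysates. Their percent survival is 100 × later CFU / initial intracellular CFU.

I also can't assume ingestion drives this cytokine. Outside bacteria can elicit it, and opsonization sometimes raises uptake while lowering release. Evidence differs among systems, so I must check ours. Each strain and serum condition gets cytochalasin D or vehicle, with staining to verify the block.

If more of the derivative enters, release stays equal, and blocking reduces it, I'll suspect a masked contribution from the coating. I can test that by titrating to equal internal loads, which avoids the linearity assumed by cytokine per CFU. If the block works but release holds, I won't credit uptake. If uptake, survival, and release coincide, my summary will report no detectable contribution at comparable load, allowing for redundant stimuli.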